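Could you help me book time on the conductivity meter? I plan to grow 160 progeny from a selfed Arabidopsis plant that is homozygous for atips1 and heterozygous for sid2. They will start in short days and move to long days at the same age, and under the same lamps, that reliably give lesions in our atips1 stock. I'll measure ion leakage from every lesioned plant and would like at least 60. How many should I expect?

Plants induced late can form fewer lesions, but your established transfer schedule takes care of that.

The uncertainty lies in the half of the family that carries one working copy of a pathway gene. We tend to count these with the wild type whenever an allele is called recessive. Yet dominance belongs to a particular trait and background, and a response that needs a threshold amount of signal may fail after quite a modest reduction.

Your forecast therefore turns on about 80 sid2 heterozygotes. Counting them as lesioned would predict 120 usable plants, about three times what you are likely to get, and you might blame the shortfall on poor induction.

In atips1, losing one copy of SID2 prevents lesions. Salicylic acid probably falls below the level needed for cell death, although that explanation is unproven. Expect about 40 lesioned plants and 120 clean ones. To be reasonably sure of 60, raise about 300, and sow more to cover failed germination.

The evidence rests on one allele combination, so confirm the behaviour in your material before committing that much space. Induce a few PCR-confirmed heterozygotes, homozygous for atips1, beside your single mutant, matching age and light. The heterozygotes should stay clean while the controls form lesions. If so, book the meter for one quarter of whatever number you grow.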